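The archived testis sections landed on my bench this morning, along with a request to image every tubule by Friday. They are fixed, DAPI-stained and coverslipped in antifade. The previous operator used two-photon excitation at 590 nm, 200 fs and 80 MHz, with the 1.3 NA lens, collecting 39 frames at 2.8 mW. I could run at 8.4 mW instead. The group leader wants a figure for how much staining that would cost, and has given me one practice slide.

A rushed answer would report 27-fold faster fading and three times the bleaching per image, and would probably rule out a usable setting. It would assume a cubic dependence that I have no grounds to apply to DAPI.

For this kind of slide, my working bleaching exponent lies above 1 and goes no higher than 2. Tripling the power then means 3–9 times the loss per frame. With signal growing roughly as power^1.7, I might need only six frames. Multiplying 3–9 by 6/39 gives about 0.5–1.4, so the total cost hardly moves. However, 8.4 mW is past where saturation may start. If I need eight frames, my worst case becomes about 1.8.

I cannot promise those numbers, since little data supports them. On the practice slide I will measure brightness, S, and initial decay rate, k, at 2.8, 5.6 and 8.4 mW, moving to a new tubule each time and tracking laser drift. Plotting log k against log power gives my own exponent. I will report k/S relative to the old setting, after checking equally exposed photon totals for signal loss and damaged nuclei.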